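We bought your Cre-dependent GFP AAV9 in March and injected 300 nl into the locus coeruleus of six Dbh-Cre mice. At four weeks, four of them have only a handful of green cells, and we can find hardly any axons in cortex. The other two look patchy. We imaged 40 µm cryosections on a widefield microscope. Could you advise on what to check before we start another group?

The likeliest cause is that the injections missed or only clipped the locus coeruleus, which is just a few hundred microns wide. If you imaged native GFP, you are probably also underestimating the labeling, especially in thin cortical axons.

You can test both on your remaining sections. Stain pons and cortex for GFP and tyrosine hydroxylase (TH), starting with both primaries at about 1:1000 overnight, then locate the pipette tips and examine cortex at 20x or higher. If most TH-positive LC cells now show GFP, the problem was detection. Stain routinely and allow six weeks for axons to fill.

If the tips are off target, adjust your coordinates. A usual starting point is 5.4 mm behind bregma, 0.85 mm lateral and 3.7 mm below the skull, with bregma and lambda carefully leveled. Medial misses can lose virus into the fourth ventricle. Check placement with dye, then split the 300 nl between two depths about 200 µm apart, injecting at 50 to 100 nl/min and waiting ten minutes before withdrawal. Watch the meniscus to catch blockages.

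If placement is good but few cells stain, suspect the dose or the vector. Check that the titer after dilution was around 10^12 to 10^13 vg/ml and that the stock stayed at -80°C without repeated thawing. Reconfirm the genotypes too, since occasional green cells can appear without Cre.

Before committing another group, inject two or three confirmed carriers with a fresh aliquot, mixed with a little Cre-independent red reporter AAV. Red outside the LC indicates a miss, and no red suggests failed delivery. Red LC neurons without GFP point to the vector or Cre activity, which a proven Cre-dependent virus will distinguish. If that virus works, send us your lot number, storage history and images so we can investigate the batch.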